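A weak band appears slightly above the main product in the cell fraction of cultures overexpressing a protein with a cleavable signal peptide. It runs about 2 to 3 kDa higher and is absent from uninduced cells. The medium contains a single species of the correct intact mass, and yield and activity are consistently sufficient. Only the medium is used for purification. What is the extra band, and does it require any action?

It is almost certainly the precursor with its signal peptide still attached, and it needs no action. A typical signal peptide adds 2 to 3 kDa, and overexpression commonly outpaces export or cleavage, leaving a little unprocessed protein in the cells.

The single species of correct intact mass in the medium shows that the material you purify is properly processed. With yield and activity both sufficient, keep the construct and conditions as they are. It would only be worth revisiting if the band grew while secreted yield fell, in which case gentler induction is the first thing to try.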